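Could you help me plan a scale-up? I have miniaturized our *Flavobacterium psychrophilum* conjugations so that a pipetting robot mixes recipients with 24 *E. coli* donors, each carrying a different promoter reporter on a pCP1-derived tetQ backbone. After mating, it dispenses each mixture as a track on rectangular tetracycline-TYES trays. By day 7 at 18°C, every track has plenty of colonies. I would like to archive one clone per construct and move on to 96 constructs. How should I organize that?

Colonies on these trays can arise from plasmid transfer or from ordinary recipients growing despite tetracycline. The second route alone can produce hundreds by days 6–7, so your tracks do not demonstrate delivery.

Before scaling up, exchange the backbone's tetQ coding sequence for aac(6′)-aph(2″) and pour trays with 10 µg/mL gentamicin. Give each tray a matched mating with plasmid-free donor, since clean selection needs checking in your format. Pick around days 3–5, while that track is bare. Archive clones only after restreaking them and recovering the plasmid.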